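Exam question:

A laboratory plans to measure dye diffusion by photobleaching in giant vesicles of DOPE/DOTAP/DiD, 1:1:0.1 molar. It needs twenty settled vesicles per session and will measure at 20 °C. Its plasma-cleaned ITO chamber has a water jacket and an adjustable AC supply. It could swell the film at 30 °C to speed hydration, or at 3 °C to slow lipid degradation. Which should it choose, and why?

Model answer:

Both options treat temperature as a control on rates, assuming that the same structure is present either way. That assumption is unsafe when a formulation carries a substantial amount of probe. A guest molecule changes the packing of its host and may bring a structural change into the working range of temperatures.

Unlabelled DOPE/DOTAP is lamellar under both options. Adding roughly 5 mol% DiD makes the two unequal: the mixture is lamellar in the cold, but its bilayers begin to join at about room temperature. Joined layers probably cannot separate into vesicles. Swelling at 30 °C would therefore leave essentially nothing to bleach, even with the supply turned up.

The laboratory should choose 3 °C, though for a better reason than slowing degradation. The criterion is that the complete mixture be lamellar, and not simply above its melting point. The film should swell in 150 mM sucrose for three hours at 3 ± 1 °C, an empirical working value, with the amplitude raised stepwise from the DOPC setting in cold runs. After 30 minutes in matched glucose, the settled vesicles can be measured at 20 °C as planned.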